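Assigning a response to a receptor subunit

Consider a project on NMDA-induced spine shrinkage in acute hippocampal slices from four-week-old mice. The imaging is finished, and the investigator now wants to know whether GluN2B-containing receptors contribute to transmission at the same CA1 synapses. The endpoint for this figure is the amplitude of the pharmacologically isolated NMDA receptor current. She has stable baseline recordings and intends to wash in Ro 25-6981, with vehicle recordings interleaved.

Ro 25-6981 suits this purpose. It misleads when the outcome depends on agonist binding without ion flow, as NMDA-induced spine shrinkage does, because an allosteric inhibitor can reduce current while leaving that signal intact. Here the endpoint is the current itself, which is exactly what the drug reduces. The investigator should therefore wash it in as planned, wait for a plateau, and compare the baseline-normalized amplitude with that in time-matched vehicle recordings. A greater decline with the drug supports a GluN2B contribution to the synaptic current.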